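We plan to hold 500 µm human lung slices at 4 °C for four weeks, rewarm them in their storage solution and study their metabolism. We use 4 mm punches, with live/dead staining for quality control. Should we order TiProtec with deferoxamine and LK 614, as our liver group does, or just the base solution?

Look first at how you would tell which was better. Your quality control scores a structure, while your experiment needs a process, and structures often outlast the ability to work. In neurons, a fluorescence signal showing two release proteins together persists at terminals even when cutting a third has stopped release, probably because the two still pair.

Likewise, a lung cell can keep its membrane while metabolizing very little. At four weeks both formulations stain about 60% viable, so you would call them equivalent. However, those two additives, both iron chelators, leave about a tenth of fresh activity, versus half without them. The gap is roughly twofold at three weeks and negligible at two. Nobody has established why, and the data come from few donors.

Order the base solution for your lung work, and let the liver group keep its chelators. Borrow some of theirs for a pilot with matched punches from each donor. Store for all four weeks, rewarm in place for three hours at 37 °C, and let Alamar Blue activity against fresh baseline decide.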